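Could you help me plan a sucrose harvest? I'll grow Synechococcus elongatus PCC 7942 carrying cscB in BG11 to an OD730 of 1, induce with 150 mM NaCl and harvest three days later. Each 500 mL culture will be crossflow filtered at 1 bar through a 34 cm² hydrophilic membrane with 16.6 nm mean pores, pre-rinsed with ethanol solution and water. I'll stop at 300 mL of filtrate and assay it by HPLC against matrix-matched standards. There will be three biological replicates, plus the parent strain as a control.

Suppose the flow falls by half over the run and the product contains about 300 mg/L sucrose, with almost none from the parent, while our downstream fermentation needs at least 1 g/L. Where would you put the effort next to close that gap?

Sucrose is roughly 1 nm across, so it passes freely through 16.6 nm pores. Fouling that halves the flow costs time but should retain very little sugar, meaning the culture itself contains about 300 mg/L. The parent control supports export through CscB, and you need about 3.3 times the titre. Collecting more filtrate adds only volume, while concentrating it by evaporation or reverse osmosis would also raise NaCl to roughly 0.5 M.

Put the effort into production in the culture. Try higher cell density with more light and CO2, follow sucrose beyond day three, and confirm that cscB is fully induced. If that falls short, overexpress sucrose phosphate synthase.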